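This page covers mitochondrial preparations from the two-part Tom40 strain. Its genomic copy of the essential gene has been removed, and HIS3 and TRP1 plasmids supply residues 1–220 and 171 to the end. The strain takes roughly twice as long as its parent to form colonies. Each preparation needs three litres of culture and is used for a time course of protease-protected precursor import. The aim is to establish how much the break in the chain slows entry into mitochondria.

1. Grow every stage without histidine and tryptophan, from the stock plate to the three-litre culture. Never finish in rich broth. Although the cells need both parts, the DNA encoding residues 171–220 may recombine to restore whole Tom40, which can show up after one unselected night and mask the import defect. Demanding both markers can hold it below detection.
2. Prepare the medium from 0.67% yeast nitrogen base, 2% glucose and the appropriate dropout mix. Incubate at 30°C, because split strains may tolerate heat or lactate badly.
3. Calculate the incubation as measured doubling time × log2(final OD/initial OD), so that you catch log phase. With four-hour doublings, 0.025 to 0.8 needs twenty hours. Add flasks if you need more cells.
4. Culture the doubly marked, full-length control in the same medium to keep the comparison fair.
5. Blot each batch and the control with antibodies against both parts, and reject batches containing whole Tom40. This check matters because the cause and frequency of reversion are not firmly established, and some revertants might pass selection.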